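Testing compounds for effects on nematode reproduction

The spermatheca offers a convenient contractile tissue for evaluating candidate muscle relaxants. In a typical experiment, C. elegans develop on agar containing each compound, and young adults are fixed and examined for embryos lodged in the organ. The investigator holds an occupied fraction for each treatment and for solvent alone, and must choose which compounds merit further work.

Advance compounds that raise occupancy, but film ovulation before rejecting any. Crawling may help expel embryos from a weakened spermatheca, so animals with normal counts can fail most transits when held still. Immobilize treated and solvent-control adults on agarose with polystyrene beads, and follow an early ovulation until exit or for 30 minutes. Compare timings and failures, including every unfinished transit. Reject a compound only when both assays look normal. This precaution rests on one gene knockdown and an untested mechanism, so the movies must establish whether it matters for your compounds.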